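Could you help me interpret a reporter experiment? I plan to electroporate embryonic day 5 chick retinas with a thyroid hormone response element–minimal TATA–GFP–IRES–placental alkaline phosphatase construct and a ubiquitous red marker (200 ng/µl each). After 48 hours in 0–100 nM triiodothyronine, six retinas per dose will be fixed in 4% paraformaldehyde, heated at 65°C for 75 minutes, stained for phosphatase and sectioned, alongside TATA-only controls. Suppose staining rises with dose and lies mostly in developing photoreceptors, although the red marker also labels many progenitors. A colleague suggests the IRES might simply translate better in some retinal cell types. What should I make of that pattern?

Your colleague's mechanism is real, since IRES-dependent translation can vary between cell types, but consider how much it would have to explain. Progenitors would need to transcribe the reporter about as strongly as photoreceptors while making so little phosphatase that a sensitive, cumulative enzyme stain barely detects it. The usual viral IRES works in a broad range of cells, including retinal progenitors, so a modest difference is much more plausible than a near shutdown. Nor would a fixed difference in translation produce a dose response. Your construct also offers a direct check, because GFP is translated from the same message without the IRES. Immunostain it in retinas spared the heating and phosphatase reaction, which can impair its detection. Strong, hormone-induced GFP in phosphatase-negative progenitors would support your colleague, but I expect the two patterns to agree.

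I would also consider whether photoreceptors simply retain more plasmid and reporter protein once they stop dividing. Over 48 hours, progenitors might dilute both severalfold, which could sharpen the contrast. However, the red marker is subject to similar dilution and still labels many of them, so poor delivery or plasmid loss is unlikely to create the pattern. Provided your TATA-only retinas stay essentially blank, including at the top dose, they also exclude backbone activity and residual endogenous phosphatase.

I would take the pattern largely at face value: among the electroporated cells, this element responds to T3 mainly in developing photoreceptors. That fits the early expression of thyroid hormone receptor β in those cells. Treat the staining as a map of where the element is most active, without reading its intensity as an exact ratio of transcription or concluding that progenitors cannot respond to the hormone through other elements.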